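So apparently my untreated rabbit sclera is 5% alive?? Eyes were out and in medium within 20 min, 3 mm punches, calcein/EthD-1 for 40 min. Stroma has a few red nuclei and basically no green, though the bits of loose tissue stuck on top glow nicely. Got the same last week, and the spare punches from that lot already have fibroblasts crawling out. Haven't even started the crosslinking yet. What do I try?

Try getting more calcein into the stroma, because your sclera is very probably alive. Fibroblasts are growing out, dead stroma should be full of red nuclei, and the glowing loose tissue shows the dye works.

- Most likely, dense collagen is keeping calcein out while EthD-1 still gets in. Gently remove the loose episclera and choroid, cut strips 0.5 to 1 mm wide, and rock them in 10 µM calcein AM and 4 µM EthD-1 in serum-free medium for two hours at 37°C. That may not be enough, so loosen some strips first with 1 mg/mL Collagenase P for an hour at 37°C. This is an intervertebral disc recipe and may need adjusting for sclera.
- You may also be missing faint signal, as sclera scatters light and its cells are very flat. Set the gain on the stroma itself and take confocal stacks through the first 50 µm or so, away from cut edges.

To tell these apart in an afternoon, run the old and new protocols with 10 µg/mL Hoechst on fresh punches and ones killed in 70% ethanol. Blue-only cells that give way to green ones under a new protocol mean loading was the problem, while green that appears with higher gain means imaging. The killed punches show how much red real death produces, and whether digestion removes dead cells.

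If the stroma stays dark, use resazurin on whole punches, or MTT followed by cryosections for viability by depth. Before crosslinking in earnest, image a treated punch without dyes, since riboflavin and genipin can both add fluorescence. Crosslinked sclera also resists collagenase, so confirm any loss of green with MTT.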